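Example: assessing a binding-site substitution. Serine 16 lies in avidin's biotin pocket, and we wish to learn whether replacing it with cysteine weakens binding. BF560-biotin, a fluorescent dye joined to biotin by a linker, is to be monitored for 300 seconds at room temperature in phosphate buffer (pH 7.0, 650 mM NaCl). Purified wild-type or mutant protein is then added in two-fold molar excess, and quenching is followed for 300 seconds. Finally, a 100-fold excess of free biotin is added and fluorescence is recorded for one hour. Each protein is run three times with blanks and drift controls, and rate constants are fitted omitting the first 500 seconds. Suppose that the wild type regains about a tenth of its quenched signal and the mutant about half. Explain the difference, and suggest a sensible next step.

Your recovery signal reports probe leaving the pocket, provided that loading is complete and released probe cannot rebind. Assuming tens of nanomolar protein and an association rate of roughly a million per molar per second or more, binding takes seconds to tens of seconds, so 300 seconds is adequate. A twofold protein excess supplies two sites per probe, or eight if counted as tetramers. A hundredfold biotin excess over probe comfortably fills these and leaves enough to suppress nearly all rebinding.

Treating recovery as a single exponential, a tenth in an hour gives roughly 0.00003 per second, or a half-life of six to seven hours. Half in an hour gives roughly 0.0002 per second. Omitting the first 500 seconds therefore skips only about 9% of the mutant's release and under 2% of the wild type's, leaving plenty to fit. The wild-type rate is less precise because so little of its curve is seen.

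The bulky dye could alter binding, and the wild-type release here is indeed faster than that of unmodified biotin. However, both proteins receive the same probe, and the linker carries the dye out of the pocket, whereas residue 16 contacts the ureido ring deep inside. To create the whole difference, the dye would have to destabilise the mutant complex severalfold more than the wild type. That is unlikely, although the exact ratio may differ for plain biotin.

The mutant therefore releases the probe roughly six to seven times faster, consistent with weaker binding. Serine's hydroxyl hydrogen-bonds to biotin's ureido oxygen, and cysteine's larger thiol is a poorer substitute. The ratio corresponds to a release barrier lower by roughly 1 kcal/mol, and equals the affinity change only if association rates are similar. A sensible next step is to measure dissociation of tritiated biotin from both proteins, which would quantify the effect for the natural ligand.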